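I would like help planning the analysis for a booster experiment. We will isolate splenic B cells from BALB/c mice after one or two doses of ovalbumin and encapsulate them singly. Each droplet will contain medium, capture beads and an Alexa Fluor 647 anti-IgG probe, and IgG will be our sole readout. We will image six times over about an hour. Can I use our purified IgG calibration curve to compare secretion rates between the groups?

The usual calculation converts the bead-to-droplet fluorescence ratio into an amount of IgG, and its weakness is that the ratio can conceal a loss of dye. That matters when an enzymatic lactate kit shares the droplet with live mouse B cells. Alexa Fluor 647 then fades in many occupied droplets, leaving their secretion unmeasurable.

Your droplets contain no lactate kit, and the dye stays stable with these cells alone. The standard calculation is therefore right for your experiment.

Select droplets holding one cell, and measure the ratio in every frame. Convert each value to IgG concentration with a calibration curve made under the same assay and imaging conditions. Multiply by droplet volume to obtain the amount, then take the slope against time, within the calibrated range, as that cell's secretion rate. Keep empty droplets as your ordinary background and photobleaching reference.

For each mouse, summarize the fraction of cells secreting detectably and their distribution of rates. Compare the one-dose and two-dose groups directly from those summaries.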